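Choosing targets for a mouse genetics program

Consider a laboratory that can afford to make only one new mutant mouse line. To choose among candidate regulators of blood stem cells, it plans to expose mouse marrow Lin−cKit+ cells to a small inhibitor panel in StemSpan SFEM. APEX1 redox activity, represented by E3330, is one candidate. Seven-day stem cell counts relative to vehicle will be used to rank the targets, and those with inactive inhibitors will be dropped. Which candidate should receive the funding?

The ranking can be trusted only if the culture allows each inhibitor's effect to appear. APEX1 redox inhibitors cause no detectable defect in SFEM, even at increased doses, yet they remove about half the phenotypic stem cell yield in polyvinyl alcohol (PVA) medium. The planned panel would therefore discard APEX1 for the wrong reason. The following procedure protects the funding decision.

1. Assign the APEX1 test to PVA from the outset, using 5 µM E3330 and, for confirmation, 2 µM APX2009.

2. Retest in PVA any other inhibitor that does nothing in SFEM. Masking has not been established for other targets, so a small side-by-side culture is the way to check each negative. A clear SFEM defect already counts as a hit, but include those compounds too so that the final ranking uses one medium.

3. Split each donor's cells between vehicle and inhibitor in both media. For PVA, seed 100,000 cells/ml on fibronectin at 5% oxygen. Exchange about 65% of the medium every two to three days, keeping the compounds present.

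4. Titrate to effective doses with minimal toxicity, and confirm each hit with a second inhibitor. Otherwise, a generally poisonous compound could top the list.

5. Obtain absolute Lin−Sca-1+cKit+CD150+CD48− counts on days 3 and 7. Ranking by frequency can mislead, because these cells may form a larger share of a smaller culture.

6. For each donor and medium, calculate R = inhibitor count / vehicle count. Test whether log(R in PVA) − log(R in SFEM) differs from zero across donors. A negative difference identifies stronger inhibition in PVA, which the original panel would have understated.

7. Set aside candidates whose inhibitors remain inactive in both media. Rank the rest, including APEX1, by their day 7 ratios in PVA, and fund the one with the strongest loss confirmed by two inhibitors at minimally toxic doses.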